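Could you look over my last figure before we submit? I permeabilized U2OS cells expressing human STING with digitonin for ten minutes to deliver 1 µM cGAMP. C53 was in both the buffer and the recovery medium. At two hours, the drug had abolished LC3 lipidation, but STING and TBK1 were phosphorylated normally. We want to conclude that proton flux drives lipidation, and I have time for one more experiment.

Use that experiment to add C53 later. Present from the start, it can trap STING before the Golgi, in puncta where phosphorylation continues. Your figure therefore cannot distinguish blocked trafficking from a blocked channel.

Leave C53 out of the buffer and recovery medium. Add it once STING peaks at the Golgi but before LC3 puncta form, probably around 30 minutes, and confirm that time by staining. Harvest at two hours as before. Verify Golgi arrival and exit by confocal imaging with GM130. Image your original condition too, since not every lab sees trapping.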